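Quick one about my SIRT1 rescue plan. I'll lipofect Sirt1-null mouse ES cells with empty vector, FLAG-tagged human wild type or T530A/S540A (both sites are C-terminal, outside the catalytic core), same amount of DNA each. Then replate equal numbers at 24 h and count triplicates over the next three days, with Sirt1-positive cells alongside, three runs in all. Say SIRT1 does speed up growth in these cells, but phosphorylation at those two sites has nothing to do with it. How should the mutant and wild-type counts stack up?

Let's start with what the mutant loses. We remove two phosphorylation sites but keep the catalytic core, and we are assuming those phosphates don't matter for growth. For it to rescue less well, the alanines would have to damage folding or abundance in their own right. That is possible, but two small substitutions in the largely flexible C-terminal region are unlikely to do so, and a FLAG blot would show whether equal DNA gave us comparable protein.

We also have to allow for transient transfection. Only some cells take up plasmid, and fast-dividing ES cells dilute it over our three days of counting. That shrinks the rescue, but it does so equally for both constructs. It would only spoil the comparison if wild type failed to separate from empty vector, which we will see directly.

So we expect mutant and wild-type counts to be about the same, with both above empty vector and probably somewhat below the Sirt1-positive cells, which all express SIRT1 throughout and were spared lipofection. Provided wild type gives a clear rescue, that match is the result we would expect if phosphorylation at these two sites is dispensable for growth.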